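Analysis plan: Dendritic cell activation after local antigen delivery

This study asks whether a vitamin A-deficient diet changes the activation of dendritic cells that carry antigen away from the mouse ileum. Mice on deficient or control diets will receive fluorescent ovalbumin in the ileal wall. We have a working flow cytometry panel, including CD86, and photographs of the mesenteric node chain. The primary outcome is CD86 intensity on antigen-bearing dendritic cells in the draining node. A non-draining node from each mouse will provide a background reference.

The comparison depends on labeling the draining and non-draining nodes correctly, so we will first map the injection site in separate mice on each diet.

We will map with black Chinese calligraphy ink, because it remains near the injection and enters the node within seconds. Evans blue or Chicago blue at 2% would spread widely and could lead us to classify unrelated nodes as draining. India ink or graphite would leave a local deposit without visibly marking any node. The purchase order will therefore specify AMI calligraphy ink, with no substitution of other black inks.

1. We will qualify the bottle in the ileum, undiluted, as no optimal dilution is known. It passes if the deposit remains compact and a lymphatic and node darken within one minute. This check matters because the tracer ranking is qualitative and rests on a single brand of each ink.
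2. In anesthetized mapping mice, we will display the nodes and begin filming. We will then introduce a 29G needle horizontally, bevel upward, and inject 10 µl, accepting only injections that form a small subserosal pocket.
3. We will trace the lymphatic and photograph its node at one minute. We expect the fourth, most distal small-intestinal node. If sound pockets fail to drain, we will replace the ink before considering faulty technique or a dietary effect.
4. Additional mice will receive fluorescent ovalbumin at the same site, without ink. After 24 hours, we will analyze every node individually by flow cytometry. Labeled dendritic cells should be restricted to the mapped node, and any disagreement will be resolved before the main experiment.
5. We will then fix the node assignments and compare CD86 intensity between diets, treating each mouse as one observation. Nodes will never be pooled, because combining the chain can cut the labeled fraction to about a quarter.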